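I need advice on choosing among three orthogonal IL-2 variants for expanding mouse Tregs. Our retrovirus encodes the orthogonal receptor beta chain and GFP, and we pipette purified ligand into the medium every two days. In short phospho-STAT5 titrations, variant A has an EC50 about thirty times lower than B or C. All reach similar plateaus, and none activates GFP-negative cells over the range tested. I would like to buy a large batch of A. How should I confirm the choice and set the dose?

Variant A is the sensible choice. Soluble potency can become misleading when a cell continuously makes the cytokine as part of its own receptor. In that arrangement a strong binder may signal poorly, perhaps because it engages soon after synthesis and the receptor is lost. Your cells make only the receptor, and you supply ligand through the medium. Your titration therefore measures the protein in the form you will use, and ordinary dose finding applies.

1. Fit the GFP-positive dose-response curve for A and estimate the concentration giving 90 percent of the maximum response. With a Hill slope near one, this is about nine times the EC50.

2. Set up replicate expansion cultures at that concentration and at one third, three times and ten times it. Keep activation, starting density and feeding schedule identical. Include wells without cytokine and wells with your usual native IL-2 dose.

3. Count live GFP-positive cells at each feed for about a week. Divide each count by the starting count to obtain fold expansion.

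4. Follow GFP-negative cells in the same wells. If any dose exceeds your original titration range, repeat the phospho-STAT5 selectivity check there.

5. Sample phospho-STAT5 just before a feed. If it has fallen to baseline and growth is lagging, try more ligand or daily feeding, since cells consume cytokine.

6. At harvest, check viability and Foxp3, and run your normal suppression assay.

7. Adopt the lowest dose that gives near-maximal expansion while preserving selectivity and Treg identity. Multiply that concentration by the total medium volume across all planned feeds, add a margin for handling, and order that amount. Titrate the new batch against the old one when it arrives.

You can leave B and C in the freezer. They would require more protein, and your data show no selectivity advantage to compensate.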